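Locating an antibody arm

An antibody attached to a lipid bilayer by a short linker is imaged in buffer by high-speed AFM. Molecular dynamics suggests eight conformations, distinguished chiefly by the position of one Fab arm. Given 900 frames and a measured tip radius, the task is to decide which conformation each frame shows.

Simulate the scan as it happens. Render snapshots of every conformation one line at a time, randomly perturbing the starting position and orientation anew for each line, until the images look at least as rough as yours. Train a network to output both the conformation and the undistorted image. Classify each real frame first, then orient only that conformation against the denoised result.

Direct comparison with static templates falls short because the antibody moves between lines. Its torn-looking boundary can outvote the arm, even with a measured tip and limited tilt.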